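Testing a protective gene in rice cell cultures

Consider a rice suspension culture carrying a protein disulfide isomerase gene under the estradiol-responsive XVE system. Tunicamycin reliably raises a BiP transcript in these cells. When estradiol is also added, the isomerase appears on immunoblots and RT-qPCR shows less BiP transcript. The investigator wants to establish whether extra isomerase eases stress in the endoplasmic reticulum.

Adding estradiol changes two things at once: the cells make the isomerase, and they encounter a biologically active steroid. In Arabidopsis accumulating the metabolite MEcPP, estradiol can lower unfolded protein response markers without any XVE construct, by enough to pass for protection. An immunoblot cannot distinguish these explanations. The first experiment should therefore include stressed parental cells given estradiol, even at the expense of unstressed flasks.

1. Find the lowest estradiol dose and shortest exposure that reliably produce the protein.
2. Prepare four groups, all with tunicamycin: parent with vehicle (1), parent with estradiol (2), transgenic with vehicle (3), and transgenic with estradiol (4). An empty-vector culture can replace the parent and also controls for XVE activation.
3. Treat and harvest replicate flasks together, matching doses, solvent and timing.
4. Calculate y = Ct(reference) − Ct(BiP) for each flask, then the group means y1 to y4.
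5. Estimate estradiol's own effect as y2 − y1 and the isomerase's effect as (y4 − y3) − (y2 − y1). Both are in log2 units.
6. Test the genotype × estradiol interaction by two-way ANOVA and report its confidence interval. Similar declines in both cultures give no evidence of protection by the isomerase.
7. Compare groups 1 and 3 for signs of leaky expression or insertion effects.

This layout relies on the tunicamycin response being established already. It measures neither induction over baseline nor the isomerase's effect in resting cells, so add vehicle-only and estradiol-only flasks when space permits. If estradiol nearly eliminates the response, or long exposure is necessary, compare independent constitutive overexpressors with the parent.

The evidence for suppression is narrow, its mechanism is unknown, and it may not extend to rice or tunicamycin. Groups 1 and 2 show whether it matters in the culture at hand.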